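A plant biologist naturally assumes that more of a membrane lipid will draw its fluorescent sensor to the membrane. In Arabidopsis roots, PtdIns(4,5)P2 can soar while the sensor stays put. The reason is unresolved, though native proteins may outcompete it.

Similarly, bacteria that escape an engineered need for a cell-wall ingredient are undercounted on ordinary agar, probably because fragile ones burst before forming colonies. Each signal carries an additional condition that true positives can fail.

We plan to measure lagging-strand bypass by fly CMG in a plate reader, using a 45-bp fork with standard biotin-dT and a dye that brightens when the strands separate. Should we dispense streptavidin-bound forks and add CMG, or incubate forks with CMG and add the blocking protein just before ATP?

Brightening also depends on two events, and losing either dims it.

| Case | Wanted | Also required |
|---|---|---|
| Roots | Lipid rise | Sensor binding |
| Bacteria | Escape | Colony growth |
| Fork | Bypass | Helicase loading |

On a similar fork, pre-bound protein can halve unwinding, probably by impeding loading. Suspect that the first option would make a passable obstacle look obstructive.

Take the second. Here reordering can spare you a new readout.

- Load CMG with 0.1 mM ATPγS for two hours at 37°C, add the roadblock, then supply 2.5 mM ATP with free biotin.
- Compare both orders with unblocked wells, since this geometry is new.
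- Use traptavidin, because streptavidin leaves standard biotin-dT in duplex DNA. Confirm retention by gel shift after a helicase-free biotin challenge.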